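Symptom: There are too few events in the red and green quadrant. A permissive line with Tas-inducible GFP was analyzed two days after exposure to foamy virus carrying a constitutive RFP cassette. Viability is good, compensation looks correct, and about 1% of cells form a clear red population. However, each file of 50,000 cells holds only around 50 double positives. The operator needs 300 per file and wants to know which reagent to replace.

The reagents may be fine. A constitutive cassette can glow without Tas, whose expression must start from a weak internal promoter, so roughly nine in ten red cells can stay GFP-negative even in permissive cultures. That proportion is not established across systems, so use your own. Divide the events wanted by the product of the red fraction and its green share: 300/(0.01 × 0.1) means recording 300,000 cells. Recalculate for every treatment. Switching to Tas-linked RFP would improve the apparent overlap only by hiding the silent or defective infections.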